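When does an average hide a strong effect?

People trained on a sequence of key presses slow down when it changes, but begin adapting within a few repetitions. Averaging the whole test block therefore probably understates their initial disruption, by blending it with later recovery.

Mouse neurons stimulated by light and whisker touch together also differ. Those well driven by touch give roughly the sum of their separate responses, while others fall short, for unknown reasons. One mean understates that shortfall.

Both averages mix affected observations with less affected ones.

**Exercise**

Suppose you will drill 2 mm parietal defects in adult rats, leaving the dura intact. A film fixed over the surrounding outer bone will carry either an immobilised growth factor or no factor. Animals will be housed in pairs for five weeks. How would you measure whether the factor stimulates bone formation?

**Solution**

The treatment contacts only one source of repair, so a total would dilute it. The outer surface matches the early key presses or suppressed neurons, and deeper bone matches the remainder. An active factor could appear inert.

In mouse parietal defects, about 60% of new bone is dural, so pooled microCT can miss knockouts made with SMA-CreERT2, which scarcely targets that surface. Rat proportions may differ, so measure them in a pilot. Section through the centre, including at least 0.5 mm of flanking bone, and trace outer, edge and dural new bone individually. Declare the treated outer surface primary beforehand.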